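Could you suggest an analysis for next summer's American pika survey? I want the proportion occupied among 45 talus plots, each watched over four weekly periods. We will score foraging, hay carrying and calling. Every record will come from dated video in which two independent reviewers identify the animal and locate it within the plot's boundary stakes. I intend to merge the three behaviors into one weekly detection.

A pika record proves occupancy only if it is the right species, current and inside the plot. Calls heard and haypiles found on ordinary surveys can leave that open, and allowing false detections for each sign then lowers estimated initial occupancy by about a quarter.

Your independently reviewed footage settles all three points for every record, so only missed animals need modeling. Score each plot-week as 1 if any behavior appears and 0 otherwise, treating weeks without a working camera as missing. Fit the standard occupancy model and report its estimate and interval.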